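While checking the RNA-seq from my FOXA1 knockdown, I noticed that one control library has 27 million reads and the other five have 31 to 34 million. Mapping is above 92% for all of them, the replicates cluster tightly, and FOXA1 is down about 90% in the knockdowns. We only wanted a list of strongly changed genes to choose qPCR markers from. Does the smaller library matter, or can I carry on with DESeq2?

Carry on with DESeq2 and keep all six libraries. A spread of 27 to 34 million reads is ordinary variation, and DESeq2's size factors correct for it. Your mapping, clustering and knockdown all look good.

Give it the raw counts without downsampling, and set the control as the reference level so that the fold changes have the sign you expect. For the shortlist, I'd take genes with an adjusted p value below 0.05 and at least a twofold change, then rank them after running lfcShrink, which keeps noisy, low-count genes from dominating.

For qPCR, favour genes with a few hundred normalised counts or more in the higher condition and a consistent change in every replicate. Choose six to ten, including some in each direction, so you can afford to drop any with poor primers. Those that fall are the better bets for direct FOXA1 targets, especially if there is a nearby peak in published ChIP-seq from your cell line.

While you have the counts open, pick two or three well-expressed reference genes that stay flat across all six samples, since the usual housekeeping genes can shift after a knockdown.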